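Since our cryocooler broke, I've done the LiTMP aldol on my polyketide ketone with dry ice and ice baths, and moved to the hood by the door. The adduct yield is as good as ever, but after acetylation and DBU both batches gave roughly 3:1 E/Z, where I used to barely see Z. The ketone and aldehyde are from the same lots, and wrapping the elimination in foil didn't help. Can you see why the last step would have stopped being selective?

My best bet is that the elimination is unchanged, and your enolate is getting too warm. With LiTMP and ketones like yours, enolising above about −30 °C can cost E selectivity two steps later. The mechanism is uncertain, but warming may change enolate geometry or aggregation, shifting the aldol diastereomer ratio without any loss of yield, and the acetates need not give the same E/Z ratio. I would consider these causes in order.

1. The temperature history has changed. Does the enolate now spend time in the ice bath? Recooling may not undo that. Using an internal thermocouple, add precooled solutions slowly, enolise at −78 °C for 30 minutes and warm only to −50 °C for 20 minutes. Recool to −78 °C for the aldehyde and quench as before. For the intermediate bath, add dry ice to acetone a piece at a time.
2. The elimination is running cooler by the door. This is less likely, but easily excluded by running it overnight in a bath at 25 °C.
3. The enone is isomerising after the reaction. Foil on the flask doesn't exclude daylight during workup or in the NMR tube. If the new hood is brighter, check an aliquot promptly, keeping it dark and using base-treated CDCl3.

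The quickest test is to compare crude NMR spectra of the old and new adducts or acetates, looking at the proton on the oxygen-bearing carbon. A changed diastereomer ratio points to the aldol, while an unchanged one points downstream. If any old acetate survives, eliminate it beside the new material with the same DBU. Clean E from only the old sample clears both the hood and the reagent. If both give 3:1, try fresh DBU at a controlled temperature. Carry a small cold enolisation through elimination before committing more ketone.

To rescue the two batches, plan to separate the enones by column. You can resubject 10 mg to DBU at 25 to 40 °C and watch for E enrichment and any epimerisation, but don't count on the ratio moving. If you have adduct left, you can also separate the aldol diastereomers and carry forward any that gives clean E.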